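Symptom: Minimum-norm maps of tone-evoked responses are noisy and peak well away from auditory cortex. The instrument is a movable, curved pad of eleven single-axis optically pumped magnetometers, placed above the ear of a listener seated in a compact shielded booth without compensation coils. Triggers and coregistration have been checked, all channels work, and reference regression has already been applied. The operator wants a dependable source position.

Remedy: Regression can leave substantial, nearly uniform interference, so try first-order homogeneous field correction. Build M = I − N pinv(N), where N holds the eleven unit sensing directions as rows. Apply M to recordings and lead field, and invert at rank eight.

Do not undo this merely because the response loses about half its height, since noise may fall further. Instead, divide the absolute baseline-subtracted peak by the baseline standard deviation in corrected and uncorrected copies. Benefits vary between systems, so adopt the correction if this ratio improves across listeners and the source is anatomically sensible.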